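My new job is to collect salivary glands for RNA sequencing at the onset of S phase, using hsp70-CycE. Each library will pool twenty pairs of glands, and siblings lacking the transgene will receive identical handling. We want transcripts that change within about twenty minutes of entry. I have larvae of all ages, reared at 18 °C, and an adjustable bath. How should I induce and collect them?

The obvious worry is that heat changes transcripts by itself, but the identically handled siblings cover that.

What remains is choosing how hard to trigger something that must happen everywhere at once. A treatment stronger than necessary can go on to damage its own product. Frozen shrimp digestive gland releases its nuclei simply on thawing in buffer, and the customary detergent can ruin them, probably because nothing shields them any longer.

My customary excess would be 37 °C, and my product is a pool at one stage. That shock gives late, straggling entry, probably because cells recover unevenly from a halt in transcription. Pooling would blend waiting nuclei with advanced ones, flattening any brief change, and I might report none.

So I'll pulse for 30 minutes at 35 °C, which brings nuclei in over about 20 minutes. I'll choose larvae about to pupate, because younger glands have S phases of their own. After room-temperature recovery I'll collect at 70–90 minutes, first using EdU on spare glands to find when nearly all nuclei show early patterns.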